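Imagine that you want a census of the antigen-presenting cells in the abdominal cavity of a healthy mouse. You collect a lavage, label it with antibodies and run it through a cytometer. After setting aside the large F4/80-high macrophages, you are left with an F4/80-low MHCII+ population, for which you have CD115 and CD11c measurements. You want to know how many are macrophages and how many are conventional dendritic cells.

You will be tempted to let CD115 decide, but cells bearing both CD115 and CD11c are a mixture, so you would overcount macrophages and lose apparent dendritic cells. Neither CD64 nor CD206 sorts this out. Instead, fix and permeabilize after surface staining, then stain for RELMα. Within the double-positive gate, add RELMα+ cells to your CD115-only macrophages and RELMα− cells to your CD11c-only dendritic cells. Do this for each animal. The evidence is modest and comes from resting mice, so check CCR2 or Flt3L dependence before applying it elsewhere.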